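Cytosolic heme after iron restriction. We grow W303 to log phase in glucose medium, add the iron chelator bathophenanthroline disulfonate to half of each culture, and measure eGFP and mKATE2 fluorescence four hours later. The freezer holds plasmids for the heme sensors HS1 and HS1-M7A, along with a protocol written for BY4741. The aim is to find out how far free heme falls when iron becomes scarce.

Most people would reach for M7A, expecting 20-50% occupancy. That baseline reflects BY4741's defective HAP1 allele. W303 has functional Hap1 and much less free heme, so M7A usually starts nearly empty and can miss the fall.

1. Confirm your stock's HAP1 genotype, because it determines which baseline applies.
2. Plan on HS1. It is roughly 70% occupied in W303, which leaves room for a decrease.
3. Calibrate both sensors in this strain, since borrowed limits may not apply. With R as eGFP/mKATE2, take R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. Report occupancy as (R − R_empty)/(R_full − R_empty).
4. Read both sensors in untreated cells, and keep the one whose downward range most clearly exceeds replicate noise. The W303 figures are thinly supported, and the preference for HS1 is inferred from baselines.
5. Accept a few percent on M7A as normal if HS1 is well loaded, because healthy W303 is not heme-deficient.
6. Measure total heme separately, because the two pools can move in opposite directions.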